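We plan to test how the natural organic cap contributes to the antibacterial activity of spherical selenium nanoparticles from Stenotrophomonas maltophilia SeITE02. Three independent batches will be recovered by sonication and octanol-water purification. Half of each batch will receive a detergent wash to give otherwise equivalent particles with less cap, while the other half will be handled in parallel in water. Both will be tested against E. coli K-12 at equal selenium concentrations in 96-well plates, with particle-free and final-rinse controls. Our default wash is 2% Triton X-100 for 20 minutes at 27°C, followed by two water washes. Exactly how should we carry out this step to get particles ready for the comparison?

The wash must reduce the cap while leaving the particles otherwise comparable. Triton at 27°C should not dissolve elemental selenium, and losses during washing are corrected by dosing on recovered selenium. Detergent carryover is also a limited concern. Leaving 20 microlitres per millilitre at each step reduces 2% Triton to about 0.001% in the second rinse, E. coli tolerates far more, and the final-rinse control tests for soluble activity.

Aggregation is harder to dismiss. The proteins, lipids and polysaccharides in the cap are what keep these particles apart. Removing them and then pelleting three times encourages clumping, especially once the detergent is gone and the particles meet salty medium, though findings conflict on whether detergent-stripped particles actually end up larger. Clumps expose less surface and settle in wells, so activity could fall at equal selenium concentration even if the cap has no antibacterial action of its own. Neither the water-treated half nor the rinse control would reveal this. Whether 2% Triton strips enough to cause it cannot be settled from the recipe, so the strength should be chosen before committing the batches.

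Treat small aliquots of one batch with 0, 0.1, 0.5 and 2% Triton, a reasonable trial range, for 20 minutes at 27°C with gentle mixing. Collect them at the lowest speed that clears the red suspension, wash twice in water, and resuspend identically without letting the pellets dry. Compare size distributions by dynamic light scattering in assay medium, both immediately and after the assay's duration, and confirm cap loss as protein or carbohydrate per unit selenium with a detergent-compatible assay.

Then process all three batches with the strongest wash that reduces the cap while keeping size close to the water control, measure selenium, and plate promptly. If no wash meets both conditions, the comparison can only report the combined effect of cap loss and aggregation. Using the default unchecked carries a real risk of mistaking clumping for a direct contribution of the cap.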